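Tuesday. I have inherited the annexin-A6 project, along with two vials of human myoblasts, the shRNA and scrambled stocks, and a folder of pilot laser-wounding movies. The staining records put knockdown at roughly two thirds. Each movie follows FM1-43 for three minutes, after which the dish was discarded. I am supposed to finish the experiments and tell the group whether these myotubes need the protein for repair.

A third of the protein remains, probably unevenly among cells. I could therefore find that half my curves neither settle low nor run away. If I count only spectacular leaks, I may overlook cells that die after the movie stops. So I need to keep the dishes and learn what becomes of each cell.

I will order gridded glass, note the grid codes, and number the myotubes on photographs before wounding. After recording dye entry, I will revisit them at sixty minutes. My main number will be wounded cells gone over total cells wounded, for knockdown versus scrambled. An empty spot counts whatever its curve looked like, and doubtful curves stay labeled undetermined.

I also need myotubes to begin with. Annexin-poor myoblasts may not fuse, so I will test that and, if necessary, transduce eight hours after the switch to differentiation medium.

Can I trust detachment? Other groups' results are mixed. I will track unwounded neighbors, stain the remaining cells for viability, and see whether the obvious leakers are lost.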